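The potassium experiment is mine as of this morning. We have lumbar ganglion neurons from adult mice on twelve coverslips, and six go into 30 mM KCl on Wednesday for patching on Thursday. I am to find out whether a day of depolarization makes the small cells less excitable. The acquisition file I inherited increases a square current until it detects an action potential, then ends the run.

Above all, I must add ramps for every cell: 1 s each, climbing by 10 pA per sweep, capped at 1 nA. My instinct is to avoid them because they inactivate sodium channels, but that probably uncovers the deficit that a sudden step slips past. I will lead with ramp rheobase and how many cells respond. Any cell that stays silent on ramps yet fires to steps stays in, censored at the cap. I will also remove the automatic stop and count spikes through quadruple step rheobase, where lost repetitive firing should be clearest.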